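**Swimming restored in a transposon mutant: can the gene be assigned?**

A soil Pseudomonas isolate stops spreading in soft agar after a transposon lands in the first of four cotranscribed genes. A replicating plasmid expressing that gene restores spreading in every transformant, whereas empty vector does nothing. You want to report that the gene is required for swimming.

Test the rescued clones first. The plasmid may recombine with the disrupted gene and reactivate silenced genes downstream, even in every independent transformant. Empty vector lacks the shared sequence, so it cannot control for this. Evidence for the mechanism is thin, so check directly.

Measure downstream transcripts by RT-qPCR in the assayed wild-type, mutant, empty-vector and rescued cultures. Test for integration by vector-to-chromosome PCR, and for repair with primers outside the cloned region. If swimming returns while downstream genes stay silent, credit your gene. If their expression returns, rescue implicates only the operon.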